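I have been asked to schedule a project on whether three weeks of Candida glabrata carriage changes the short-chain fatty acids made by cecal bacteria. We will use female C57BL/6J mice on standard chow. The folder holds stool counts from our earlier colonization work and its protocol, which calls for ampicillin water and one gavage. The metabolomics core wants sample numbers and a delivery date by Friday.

High yeast counts under ampicillin come from a disturbed bacterial community, and bacterial metabolism is my readout. I need plain water. One gavage of 10⁸ cells can leave about 10³ CFU/g in the cecum at three weeks, but that rests on one facility. Elsewhere the yeast can vanish within days, for unknown reasons. Before promising samples, I will pilot several untreated cages, plating undiluted stool homogenate throughout and cecum on day 21. If most mice plateau and stay positive while saline controls stay negative, I can book the core.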